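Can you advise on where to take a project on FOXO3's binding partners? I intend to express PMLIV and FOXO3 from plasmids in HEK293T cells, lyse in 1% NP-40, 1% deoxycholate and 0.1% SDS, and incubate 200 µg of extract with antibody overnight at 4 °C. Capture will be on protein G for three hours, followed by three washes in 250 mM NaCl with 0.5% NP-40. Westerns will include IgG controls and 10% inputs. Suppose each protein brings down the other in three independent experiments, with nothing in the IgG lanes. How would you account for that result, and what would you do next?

Reciprocal recovery with clean IgG lanes makes simple sticking to beads or antibody unlikely, and the association has survived a fairly stringent detergent mixture and 250 mM salt.

Overexpression could drive a weak interaction that is rare at natural concentrations. However, abundance alone does not usually make unrelated proteins hold together through these conditions. It limits what can be said about native cells without undermining the observed association. A second consideration is that PML assembles into nuclear bodies containing many proteins, so FOXO3 could be linked through another component or through DNA. That is plausible enough to rule out claiming direct contact, although a protein bridge would still be a real complex.

The likeliest account is that PMLIV and FOXO3 associate specifically, directly or indirectly, when co-expressed, and the result is worth pursuing. The next step is co-immunoprecipitation of the endogenous proteins from well-cleared, nuclease-treated extract, with PML-depleted cells as a control. Proximity ligation or co-localisation would show whether they meet in intact nuclei. Purified-protein pull-downs and deletion constructs can then test direct binding and map the regions involved, followed by testing whether PML loss or PMLIV expression changes FOXO3 target-gene expression.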